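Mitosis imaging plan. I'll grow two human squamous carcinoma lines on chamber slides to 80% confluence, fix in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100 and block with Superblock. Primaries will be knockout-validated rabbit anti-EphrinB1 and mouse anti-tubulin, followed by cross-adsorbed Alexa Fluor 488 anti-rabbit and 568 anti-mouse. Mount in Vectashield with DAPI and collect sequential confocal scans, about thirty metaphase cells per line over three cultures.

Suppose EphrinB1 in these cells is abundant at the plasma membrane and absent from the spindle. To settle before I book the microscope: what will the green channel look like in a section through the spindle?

The green channel records anything excited near 488 nm that emits within its detection window, so the question is whether something other than EphrinB1 could draw a spindle.

Autofluorescence and nonspecific secondary binding are candidates. In blocked, paraformaldehyde-fixed cultured cells, however, both are usually faint and diffuse or granular. To mislead, they would have to concentrate on spindle fibres or rival an abundant membrane antigen, and neither is likely. Knockout validation also makes substantial off-target binding by the primary unlikely.

The bright tubulin label could in principle leak into green, but Alexa Fluor 568 emits at longer wavelengths than that window, and the scans are sequential. Cross-adsorption leaves little opportunity for the anti-rabbit secondary to bind the mouse primary. Triton removes membrane lipid, but most crosslinked transmembrane protein stays in place.

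A section through the spindle should therefore show a bright green rim around the rounded metaphase cell, often stronger at cell contacts, with a dim interior and perhaps a few vesicular puncta. Confocal sectioning rejects most light from the membrane above and below. The spindle will appear in the 568 channel, flanking the DAPI-stained plate, with no matching green fibres or poles. The plan can go ahead as written.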